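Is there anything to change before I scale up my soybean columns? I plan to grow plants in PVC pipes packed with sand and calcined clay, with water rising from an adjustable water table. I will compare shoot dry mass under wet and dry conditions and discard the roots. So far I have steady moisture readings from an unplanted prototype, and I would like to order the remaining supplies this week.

**Best answer:** Add polyethylene tubing to your order and line every pipe, leaving the bottom open for wicking. Sleeves may seem useful only for pulling out roots, but soybean in bare PVC can grow stunted and shallow-rooted, which compromises even your wet controls. The evidence comes from one system and the cause is unknown, so omit sleeves only after comparing shoot mass and rooting depth in replicated lined and bare pipes.

Also grow plants to maturity in your chosen clay. A product can give excellent moisture readings yet cause necrotic spots and early death.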